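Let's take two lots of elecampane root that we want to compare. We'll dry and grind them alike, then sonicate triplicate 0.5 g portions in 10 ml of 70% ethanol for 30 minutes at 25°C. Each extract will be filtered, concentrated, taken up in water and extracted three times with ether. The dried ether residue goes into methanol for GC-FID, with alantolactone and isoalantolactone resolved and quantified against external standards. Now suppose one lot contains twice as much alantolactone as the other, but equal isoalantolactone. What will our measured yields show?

Your comparison depends on recovering the same fraction of each lactone from both lots. Bath temperature could affect that, since sonication warms the water and extraction is faster when warm. However, both lactones should be stable in aqueous ethanol for half an hour near room temperature, and a drift of a few degrees should change recovery from ground root only modestly. To erase a twofold difference, recovery from the richer lot would have to halve. Sonicating the lots together makes what temperature effect there is largely cancel.

An error that wouldn't cancel is saturation, because it would penalise the richer lot. At a rough content of a few percent, though, you have only 1 to 3 mg/ml in the extract, which 70% ethanol should hold. The lactones dissolve poorly in the water that follows, but ether collects suspended material too, so just rinse the flask with it.

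Your external standards skip the extraction, so preparation losses won't cancel against them. That lowers the absolute yields somewhat, but two similarly ground lots of the same root should lose similar proportions. With the peaks resolved and each calibrated separately, extra alantolactone won't inflate its isomer's reading.

You should measure about twice as much alantolactone per gram in the richer lot, and about equal isoalantolactone in both. The alantolactone to isoalantolactone ratio will therefore double, while their combined yield rises by less than twofold. The absolute values will probably sit a little below the true contents.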